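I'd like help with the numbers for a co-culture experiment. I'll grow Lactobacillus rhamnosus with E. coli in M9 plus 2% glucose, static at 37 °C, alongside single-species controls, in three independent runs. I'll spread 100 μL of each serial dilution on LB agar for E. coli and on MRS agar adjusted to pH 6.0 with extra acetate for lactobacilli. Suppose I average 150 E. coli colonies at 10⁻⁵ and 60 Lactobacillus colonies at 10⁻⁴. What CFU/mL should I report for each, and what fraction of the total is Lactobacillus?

Report 1.5 × 10⁸ CFU/mL for E. coli and 6.0 × 10⁶ CFU/mL for L. rhamnosus, making Lactobacillus about 3.8% of the total.

Divide each count by the volume plated and the dilution: 150/(0.1 × 10⁻⁵) and 60/(0.1 × 10⁻⁴). The fraction is then 6.0 × 10⁶ divided by 1.56 × 10⁸.

The selective agar would lower that figure if it also suppressed lactobacilli, but L. rhamnosus tolerates acetate well and pH 6.0 is close to its optimum, so no correction is warranted. Both counts are within the usual countable range. Calculate the values for each run separately, then give the mean and standard deviation across the three.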